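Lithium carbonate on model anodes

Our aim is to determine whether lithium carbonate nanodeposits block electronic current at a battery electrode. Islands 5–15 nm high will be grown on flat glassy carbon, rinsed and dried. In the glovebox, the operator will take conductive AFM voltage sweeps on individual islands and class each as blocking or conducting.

1. Log tip height above the carbon for each sweep. On some instruments, insulators pass current up to around 20 nm, far outside tunnelling range.
2. Measure comparably tall alumina and gold on glassy carbon with identical tip and force. Limits vary by lab and can be much lower; this checks ours, whether or not leakage causes the stray current.
3. Test bare carbon before and after, since failed tips mimic blocking.
4. Class islands only at heights where alumina gives noise and gold conducts. Leave all others unclassified.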